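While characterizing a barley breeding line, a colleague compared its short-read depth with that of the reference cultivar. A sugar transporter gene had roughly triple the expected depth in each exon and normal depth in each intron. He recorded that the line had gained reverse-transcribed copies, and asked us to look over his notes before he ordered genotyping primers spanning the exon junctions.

His only evidence for missing introns is short-read depth. Whole gene copies give the same profile when their introns are too divergent to map, and junction primers could then fail. Before ordering, he should get long reads from both lines and align them genomically. Surplus depth across the gene, with far more variants in introns, points to whole copies. Finding no surplus would leave retrocopies possible, since standard settings can drop their reads. A separate splice-aware GMAP run, including clipped and unmapped candidates, tests whether the exons really adjoin.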